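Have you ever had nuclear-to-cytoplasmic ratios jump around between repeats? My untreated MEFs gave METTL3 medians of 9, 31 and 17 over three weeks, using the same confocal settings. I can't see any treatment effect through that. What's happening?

That pattern usually means the denominator is close to zero. METTL3 is often mostly nuclear, so with a nuclear intensity of 900, cytoplasmic values of 100, 29 and 53 would give your three ratios. Ordinary staining background can shift that much at identical settings.

Plot the compartments separately alongside background. If only the cytoplasm wanders, subtract each run's background, ideally measured in knockdown cells, and start the cytoplasmic mask about 1 µm outside the nucleus. If the nuclei vary too, standardize confluence, passage and fixation, and check laser output.

Then report the nuclear fraction of total integrated signal, which is steadier, and compare treated with untreated cells stained in the same run. Try that on your existing images first. If the cytoplasm matches background, report it as below detection. If you're using Abcam ab195352, which can miss cytoplasmic METTL3 in immunofluorescence, try Proteintech 15073-1-AP and check it against knockdown and fractionation in your MEFs.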